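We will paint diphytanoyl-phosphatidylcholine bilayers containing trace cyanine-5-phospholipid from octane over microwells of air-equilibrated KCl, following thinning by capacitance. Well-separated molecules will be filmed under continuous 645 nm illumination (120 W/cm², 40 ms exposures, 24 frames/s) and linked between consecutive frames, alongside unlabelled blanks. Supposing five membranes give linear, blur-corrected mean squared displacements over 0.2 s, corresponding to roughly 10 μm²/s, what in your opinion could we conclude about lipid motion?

My first question is what the light does to Cy5 besides making it fluoresce. It also drives the dye into a dark cis isomer and a triplet, which could make spots vanish and split tracks. To do that, a dark period must occupy much of a 40 ms exposure. At 120 W/cm², I estimate a few hundred thousand excitations per second, and the same light reverses isomerisation in roughly a millisecond or less. Dissolved oxygen quenches triplets within microseconds, KCl is not an important quencher, and there is no added thiol to promote long dark states. Most flicker therefore averages out within a frame. An occasional longer blink splits a track, but the steps within each fragment remain valid, and well-separated molecules are unlikely to be confused.

Oxygen also promotes bleaching, probably limiting tracks to roughly tenths of a second or a few seconds. That costs precision at longer lags. To distort the mobility substantially, however, loss would have to favour fast or slow molecules, and under broad illumination both receive much the same dose.

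Then there is the octane, some of which stays in the membrane and can make it more fluid. Capacitance supports thinning to a bilayer without showing that it is solvent-free. This could matter when comparing preparations, but the motion measured is still the real motion in this one.

I would conclude that the labelled lipids undergo ordinary lateral Brownian diffusion at roughly 10 μm²/s in these octane-painted bilayers. That corresponds to a root mean squared displacement of about 2.8 μm in 0.2 s, with no sign of confinement between about 40 and 200 ms. Much shorter and longer timescales remain unmeasured, but blinking gives me no reason to doubt the result.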